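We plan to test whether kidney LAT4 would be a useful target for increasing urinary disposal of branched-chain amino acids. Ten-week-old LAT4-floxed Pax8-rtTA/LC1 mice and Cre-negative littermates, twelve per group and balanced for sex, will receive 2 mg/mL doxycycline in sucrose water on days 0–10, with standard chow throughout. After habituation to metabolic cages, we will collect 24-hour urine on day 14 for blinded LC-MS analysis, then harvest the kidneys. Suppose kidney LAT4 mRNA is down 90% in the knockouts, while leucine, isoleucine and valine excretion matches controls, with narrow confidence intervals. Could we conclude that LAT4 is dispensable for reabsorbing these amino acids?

To call LAT4 dispensable, I need reabsorption to have continued while the transporter was absent. Narrow confidence intervals make low power an unlikely explanation, and giving both groups doxycycline and sucrose controls for those exposures. Habituation, full-day collection and blinding make the urine result credible. The Pax8 system covers the proximal tubule, where most amino acid reabsorption occurs, so the driver is suitable.

Could a lower filtered load conceal a leak? Normally about 99% of these filtered amino acids is recovered, so losing even a few percentage points would multiply excretion, and a modest plasma change would hardly cancel that. Other basolateral transporters might take over, but that would be a way of being dispensable under these conditions.

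That leaves whether LAT4 was actually gone. The 90% reduction is in mRNA, whereas transport depends on protein already in the membrane. Day 14 is at most two weeks after recombination, and only about four days for the last cells to recombine. Adult tubular cells rarely divide, so that protein must be removed mainly by degradation. I don't know LAT4's half-life in these cells. If it were one day, almost none of the original protein would remain ten days after deletion, but if it were a week, over a third would, in addition to whatever unrecombined cells still make. With spare transport capacity on standard chow, that could sustain normal reabsorption. Precise urine measurements cannot distinguish this from true redundancy.

I couldn't yet conclude that LAT4 is dispensable, because residual transporter could be producing a false negative. Before dropping the target, I would measure LAT4 protein in the harvested kidneys with a validated antibody, including its presence at proximal tubule basolateral membranes. If it is essentially absent, the conclusion is reasonable for these mice on standard chow. If it persists, the urine collection needs repeating after a longer interval.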